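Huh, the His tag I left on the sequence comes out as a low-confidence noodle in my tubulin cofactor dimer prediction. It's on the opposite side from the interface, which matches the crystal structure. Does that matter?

No, that's fine. His tags are usually disordered, so a low-confidence noodle is what you should expect. Yours is well away from the interface, and the interface matches the crystal structure, so there's no need to rerun the prediction.

The tag can pull down average pLDDT and pTM, and sometimes ipTM slightly, so judge the dimer by the interface pLDDT and the PAE between the folded domains. If you're comparing scores closely across constructs, treat the tags the same way in all of them.

Just delete the tag residues before calculating RMSDs, making figures or docking, and check whether an N-terminal tag has shifted your residue numbering relative to the crystal structure.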